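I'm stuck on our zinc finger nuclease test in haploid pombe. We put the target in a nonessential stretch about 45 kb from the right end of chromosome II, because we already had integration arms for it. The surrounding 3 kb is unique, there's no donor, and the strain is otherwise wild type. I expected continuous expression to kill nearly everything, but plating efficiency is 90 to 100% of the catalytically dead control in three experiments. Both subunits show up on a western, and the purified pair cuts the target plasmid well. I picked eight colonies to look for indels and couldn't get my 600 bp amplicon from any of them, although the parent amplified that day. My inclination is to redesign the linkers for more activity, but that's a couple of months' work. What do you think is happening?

I think your nuclease is cutting well and the cells are surviving by replacing the end of the chromosome. At 45 kb from that telomere, there is probably nothing essential distal to the break. The tip is lost, and degradation runs inward to a repeat, such as a DUF999 family gene, which recombines with a similarly oriented copy near a chromosome end to supply a new telomere. This can rescue nearly every cell, and the target is gone, so continued expression can't recut it. Eight missing amplicons fit that, whereas an inactive nuclease would leave the locus intact. Hold off on the linkers.

The possibilities, likeliest first, are these:

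1. The end has been lost and replaced. Your unique 3 kb doesn't prevent this, because degradation can reach repeats some 20 kb away.
2. Repair has made local deletions that remove a primer site. Markers farther out on both sides would still be present.
3. The colony PCR failed, since the parent working doesn't validate the other templates.

Make clean DNA from the eight survivors, the parent and a few dead-nuclease colonies. Repeat the PCR with an unrelated control amplicon in the same tube. If only the target drops out, and only with active nuclease, you have good evidence of cutting. Then test markers roughly 2, 5, 10 and 20 kb to either side, continuing inward to 30 kb or until one is retained. Loss of all distal markers, with proximal loss stopping at a repeat, supports end replacement, while a gap with both flanks retained suggests an internal deletion you can amplify across. Check primer uniqueness carefully, because subtelomeres share long stretches of sequence. A Southern with a retained proximal probe or long-read sequencing can define the new end if you need it.

For a real survival assay, move the target to an internal site such as lys1, with essential genes on both sides and no flanking repeats. Confirm the gene positions in PomBase, and use an inducible promoter so you don't select escapers during construction. I'd expect substantial killing there, with indels among the rare survivors. Alternatively, put ura4 just distal to the present target, induce with uracil present, recover colonies on noninducing medium and score 5-FOA resistance above the uninduced background, confirming loss by PCR because subtelomeric silencing can mimic it. Marker loss may not track activity exactly, so check it against qPCR across the site early in induction before ranking designs.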